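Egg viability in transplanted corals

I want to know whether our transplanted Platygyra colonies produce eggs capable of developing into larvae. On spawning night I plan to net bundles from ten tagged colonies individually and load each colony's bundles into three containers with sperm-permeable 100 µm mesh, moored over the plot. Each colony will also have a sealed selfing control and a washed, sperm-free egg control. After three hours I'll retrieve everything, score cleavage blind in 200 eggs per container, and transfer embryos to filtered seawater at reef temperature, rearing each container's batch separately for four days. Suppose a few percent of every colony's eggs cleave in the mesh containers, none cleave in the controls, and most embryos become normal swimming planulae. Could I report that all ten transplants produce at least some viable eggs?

Let's follow a bundle into its container. It floats, breaks apart and releases eggs along with its own colony's sperm. That sperm washes out through the mesh while sperm from neighbouring colonies drifts in, probably much diluted. The buoyant eggs may crowd against the top and get jostled for three hours. A perfectly good egg could therefore go unfertilised or be damaged, but that would only hide viability. A few percent cleavage is compatible with the modest claim we want to make.

Could the eggs we score belong to another colony? Platygyra eggs are roughly 300 to 400 µm across, so intact eggs and embryos should not cross 100 µm mesh in either direction. Smaller plankton could enter, but would hardly pass for large, cleaving coral eggs. With each colony netted individually and each batch reared separately, we can trace larvae to their mother.

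Next we ask whether the eggs are really developing. An ageing or battered egg can fragment in a way that resembles cleavage, and the controls may have a gentler ride than the mesh containers. However, a disintegrating egg does not become a normal swimming planula, so the four days of rearing answer that worry. Slow starters might not have divided by retrieval, which again only lowers our count.

We might also wonder about selfing. Eggs in the sealed control sit in dense sperm and may run short of oxygen, so their failure to cleave does not strictly prove that the others were cross-fertilised. Yet an egg that becomes a larva was viable whoever fathered it.

I would go ahead as planned, and I am confident that the risk of a false positive is small. With normal planulae in each colony's batches, you could report that all ten transplants produce at least some eggs capable of developing into larvae. The few percent describes success under these conditions, and the viable fraction may be much higher.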